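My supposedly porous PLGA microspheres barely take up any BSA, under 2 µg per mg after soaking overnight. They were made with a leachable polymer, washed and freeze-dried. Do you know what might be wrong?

My best bet is that the pores are closed off by a surface skin, or that water isn't getting into them. Dry PLGA wets poorly, and air-filled beads often float.

Try wetting first, since it's quickest. Give the beads a few minutes in 30 to 50% ethanol, exchange thoroughly into buffer without letting them dry, then add BSA. If uptake jumps, trapped air was the problem.

Otherwise, compare intact and razor-cut beads by SEM. A porous core under a smooth skin calls for a brief etch in dilute NaOH, or more porogen. A solid core suggests the porogen escaped early or never leached, so increase it and wash longer. If it's a single emulsion with PVP in dichloromethane, also compare oil volumes from 1.5 to 3% of the bath, since too little or too much can leave tiny pores.

Check the assay too, because small depletions vanish in concentrated BSA. Try 10 mg of beads in 1 mL at 0.5 mg/mL, near pH 5, with a bead-free control.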